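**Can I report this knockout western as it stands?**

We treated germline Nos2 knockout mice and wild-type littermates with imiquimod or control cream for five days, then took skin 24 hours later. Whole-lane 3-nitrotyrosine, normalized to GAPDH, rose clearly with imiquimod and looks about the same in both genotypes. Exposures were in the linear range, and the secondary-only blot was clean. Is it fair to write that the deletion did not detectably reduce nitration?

Yes, that is a fair reading. A next-day blot can mislead when the intervention wears off before harvest. Injected tempol is an example, since its effect on skin nitrotyrosine is visible at half an hour and lost within a day. A germline deletion cannot wear off. Your knockouts lacked functional Nos2 right up to collection, so you have no missed dosing window to go looking for.

Analyze the normalized values in the ordinary way, with genotype and cream as factors and one value per mouse. The interaction tests whether the imiquimod response differs between genotypes. Show the individual points and a confidence interval, because westerns are only semiquantitative and a modest difference could escape detection. The rise over control cream already shows that your assay can detect the disease-associated change.

Keep the claim specific to this tissue and endpoint. Nitrotyrosine does not reveal which agent did the nitrating, so the blot cannot tell you what sustains the signal in the knockouts.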